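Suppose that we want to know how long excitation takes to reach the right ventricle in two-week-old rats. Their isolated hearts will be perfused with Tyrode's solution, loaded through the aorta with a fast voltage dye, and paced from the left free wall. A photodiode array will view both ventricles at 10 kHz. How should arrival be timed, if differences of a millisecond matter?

Begin with what the detector sees: a thin wall, with other stained muscle close behind it. A method that cannot tell a structure from its surroundings reports their sum under the structure's name. In bacterial flow chambers, loose cells resting on a biofilm take up stain and are counted as attached growth, until a faster flow clears them.

Here the possible stowaway is light from the septum. If it changes after the wall's own signal, the upstroke will keep climbing once the wall has fired. Any threshold based on total height will be crossed late, and the journey to the right ventricle will seem too long.

In mouse hearts paced from the left, a slow second phase, probably septal, often delays right ventricular half-amplitude times by about 2 ms. Derivative timing roughly halves that error. For young rats this is a suspicion to test.

Sort lightly filtered upstrokes by shape, and see whether fast-then-slow rises cluster on the right. Time all sites at the peak Savitzky–Golay derivative, checking that it lies on the initial rise, and map its difference from the half-amplitude time. The two should agree where upstrokes are uniform. Where they diverge, record unipolar electrograms and take the steepest downstroke as the arrival time.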